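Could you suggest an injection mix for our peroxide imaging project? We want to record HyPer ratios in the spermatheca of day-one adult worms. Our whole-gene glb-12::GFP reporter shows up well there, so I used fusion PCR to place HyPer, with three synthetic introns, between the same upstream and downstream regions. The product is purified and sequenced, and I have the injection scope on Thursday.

Before Thursday, make three short PCR products from genomic DNA, covering glb-12 intron 1, introns 2 plus 3, and intron 4. Your reporter contains these introns, and the flanks cannot drive somatic gonad expression without them. HyPer's synthetic introns only help general expression.

Keep your cassette as built. Inject it at 50 ng/µL with each purified fragment at 2–6 ng/µL and myo-2p::mCherry at 2.5 ng/µL. How much the fragments help is unmeasured, so inspect several lines beside your reporter and fragment-free controls. Record ratios only from clearly fluorescent spermathecae.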